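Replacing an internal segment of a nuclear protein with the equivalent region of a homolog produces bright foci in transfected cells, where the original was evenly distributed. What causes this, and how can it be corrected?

The likeliest cause is that the swap has destabilised the fold or exposed a sticky surface, and high expression after transfection drives the protein into aggregates. First, transfect five- to tenfold less plasmid, topped up with empty vector, and compare chimera and original at 16 to 24 hours in cells of equal total nuclear brightness. If foci occur only well above endogenous levels, a weaker promoter or inducible stable line may be all you need.

If they persist, consider these causes in order:

1. The chimera is misfolding. Irregular foci that recover poorly after photobleaching and recruit Hsp70 or ubiquitin point this way, as does improvement at 30 to 32 degrees. Compare structures or AlphaFold models, move the joins into conserved surface loops, and restore residues that pack against the rest of the protein.
2. The new segment promotes condensation. Round foci that fuse and recover within seconds to a minute suggest this, especially if the segment is disordered. Restore the original's charge or aromatic content. Also use a strictly monomeric tag such as mEGFP, or a small epitope, since weak tag dimerisation amplifies clustering.
3. The protein is being recruited to an existing compartment. Added basic residues often favour nucleoli, and altered DNA or partner binding can send it to heterochromatin, speckles or PML bodies. Compare with DAPI and stain for fibrillarin, SC35 and PML, then revert the responsible patch. Express the intact homolog too, because similar foci would suggest that you have transferred a real targeting signal.

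Check in a confocal slice that the foci really are nuclear. If they are cytoplasmic, the swap may also have removed a localisation signal, which should be restored.

If the cause stays unclear, swap each half of the segment separately to locate the trouble, or use a closer homolog. Test the corrected version in a functional assay, since an even distribution alone doesn't show that it works.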